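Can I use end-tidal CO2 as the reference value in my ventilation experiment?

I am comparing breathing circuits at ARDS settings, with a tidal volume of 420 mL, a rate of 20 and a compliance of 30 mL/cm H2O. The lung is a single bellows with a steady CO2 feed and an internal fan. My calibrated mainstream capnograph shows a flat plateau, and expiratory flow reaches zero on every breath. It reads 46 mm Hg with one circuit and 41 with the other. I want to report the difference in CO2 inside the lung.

Yes, the ordinary end-tidal values represent the bellows gas late in expiration, and your difference is about 5 mm Hg.

End-tidal readings mislead when they stand in for arterial PCO2 in real lungs, whose regions differ in blood flow and emptying speed. In a patient with ARDS, they can be low by 10 mm Hg or more, and a 10-second inspiratory hold followed by a 4-second expiration can close the average gap.

Your lung is one stirred chamber. It has no slow or collapsed regions and no blood to equilibrate with, and the flat plateau shows that chamber gas is reaching the sensor. A hold would merely let the feed raise the CO2 above its running level.

Keep the feed and ventilator settings identical, wait for a steady reading after each circuit change, and average several ordinary breaths. Repeat in separate runs, alternating the circuit order. Report the mean difference with a confidence interval based on those runs, apply no offset, and describe it as a bench result.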